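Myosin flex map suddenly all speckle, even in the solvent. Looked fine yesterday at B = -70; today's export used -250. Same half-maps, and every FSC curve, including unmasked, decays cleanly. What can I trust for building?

You can trust the half-maps and yesterday's map at B = -70. Today's export is almost certainly oversharpened. Going to -250 boosts amplitudes at 4 Å roughly 17 times more, and at 3 Å roughly 150 times more, so noise overwhelms the density, including in the solvent. FSC is insensitive to this scaling, which is why the curves still look clean.

Export again at -70 with everything else unchanged to confirm it. If speckle remains, check that FSC weighting or the low-pass filter wasn't switched off, then reset the contour level, since thresholds don't carry over between differently sharpened maps. If -250 came from an automatic Guinier fit, override it, as those estimates can be unreliable when resolution varies widely.

For building, keep the unsharpened map open alongside versions at about -40, -70 and -100. In each region, use the strongest sharpening that adds detail while leaving the main chain continuous and the solvent quiet. The motor core will probably tolerate the most, while the lever arm and light chains may want little or none. Coot's Sharpen/Blur tool makes the comparison quick. If no single value serves, try local sharpening with LocScale or filtering by local resolution.

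Place side chains only where their density persists across a couple of sensible B values. Where you see only helical tubes, fit a known structure or predicted domain with tight restraints, and leave untraceable loops out. Be particularly cautious about waters, magnesium or phosphate that appear only with stronger sharpening. Because this is a flexible reconstruction, also compare important features with a conventional consensus or local refinement, especially around the converter, where the deformation model may be doing much of the work.

Refine against one conservatively sharpened map, with the resolution limit set from the half-map FSC. The map-to-model FSC at 0.5 should land reasonably near the half-map value at 0.143. Put the B value in each filename, and keep the untouched half-maps for deposition.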